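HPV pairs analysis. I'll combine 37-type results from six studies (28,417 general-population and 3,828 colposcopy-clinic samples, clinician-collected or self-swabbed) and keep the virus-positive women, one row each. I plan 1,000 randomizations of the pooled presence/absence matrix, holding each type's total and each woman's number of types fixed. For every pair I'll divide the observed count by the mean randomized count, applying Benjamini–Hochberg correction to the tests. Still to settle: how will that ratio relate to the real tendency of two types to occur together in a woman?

Fixing both margins preserves overall type prevalence and each woman's number of types, but treats all women as drawing from one common type mix. The ratio therefore measures departure from that pooled model.

Does a common mix hold here? It is very unlikely to. Colposcopy referral enriches for high-risk types such as HPV16, and vaginal self-swabs tend to pick up more low-risk types. The clinic samples are only 12% of the total, but will be a much larger share of positives. Types concentrated in the same group will tend to show ratios above 1, and types from different groups below 1, even with independence within each. For illustration, two types each at 20% in one group and 2% in another of equal size co-occur about 1.7 times as often as pooled prevalences predict. Benjamini–Hochberg cannot correct this bias.

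The ratio will thus mix real association with population structure. Revised plan: randomize within study, clinical setting and sampling method, sum expected counts across strata, and check whether the pairs persist when also stratified by number of types.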